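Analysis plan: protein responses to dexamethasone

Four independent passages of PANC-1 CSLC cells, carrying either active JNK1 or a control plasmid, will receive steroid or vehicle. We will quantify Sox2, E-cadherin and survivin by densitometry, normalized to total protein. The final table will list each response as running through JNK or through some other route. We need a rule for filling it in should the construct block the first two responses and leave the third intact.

The construct supplies only JNK1, whereas dexamethasone suppresses the family. In these cells, Sox2 and E-cadherin depend mainly on JNK1 and survivin mainly on JNK2, so failed rescue cannot justify entering "other route."

Each passage will therefore also receive JNK1, JNK2 or nontargeting siRNA. We will blot all three proteins and both isoforms, expressing each signal relative to the nontargeting control. Rescued responses will be credited to JNK1. We expect survivin to follow JNK2 depletion, and will then enter it as "JNK2-dependent, steroid route unresolved" and try active JNK2 during treatment.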